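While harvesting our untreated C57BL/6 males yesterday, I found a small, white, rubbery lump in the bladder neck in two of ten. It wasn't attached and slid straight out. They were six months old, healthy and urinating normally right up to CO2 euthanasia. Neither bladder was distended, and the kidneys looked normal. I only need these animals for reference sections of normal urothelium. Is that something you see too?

Those sound like proteinaceous plugs of accessory sex gland secretion, a well-recognized incidental finding in male mice. Seminal vesicle and coagulating gland fluid can be released around the time of death, pass backward into the urethra or bladder neck, and set into the same white, rubbery material as a copulatory plug. Two in ten is unsurprising.

A plug that had caused obstruction in life would usually come with a distended bladder, wet fur around the prepuce or dilated kidneys. Your mice were voiding normally and had normal bladders and kidneys. A stone would be hard or gritty, and a tumor would be attached.

I would keep both animals in the reference set, note the finding in the necropsy record, and process them with the rest. On your routine H&E, expect the usual three or so cell layers with intact umbrella cells and a quiet lamina propria. If sliding the plug out scuffed the surface at the neck, just use a level away from that spot. The lumps need no workup.

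For good reference sections, the main thing is to protect the umbrella cells, which detach easily. Fix promptly, hold the bladder only by the neck or surrounding fat, and keep the degree of filling consistent, since stretch changes the apparent thickness of the urothelium. At future harvests, gently instilling about 100 to 150 µL of 10% neutral buffered formalin and tying off the neck gives a smooth lining without folds that mimic hyperplasia. Fix for about 24 hours, transfer to 70% ethanol, and bisect lengthwise so that dome and neck appear in the same section.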